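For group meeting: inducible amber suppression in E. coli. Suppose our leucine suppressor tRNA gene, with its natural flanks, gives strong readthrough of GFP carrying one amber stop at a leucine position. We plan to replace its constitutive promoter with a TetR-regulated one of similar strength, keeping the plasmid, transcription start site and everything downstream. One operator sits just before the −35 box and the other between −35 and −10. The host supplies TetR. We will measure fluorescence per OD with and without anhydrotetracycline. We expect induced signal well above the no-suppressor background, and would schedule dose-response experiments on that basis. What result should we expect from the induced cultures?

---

Fluorescence requires the new promoter to fire, the precursor to be processed into mature tRNA, and that tRNA to be charged and read the amber codon. The constitutive construct already demonstrates everything after transcription, so the issue is whether the promoter swap disturbs any of it.

The main way an inducible promoter could do so is by adding operator sequence to the transcript, changing the leader and potentially its folding or cleavage by RNase P. Here both operators lie upstream of the start site, and the start site and natural flanks are retained. The precursor should therefore be the same RNA, with the same processing, modification and charging. Inserting leucine at a leucine position also restores the original GFP sequence.

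The next possibility is insufficient transcription. Operators flanking the −35 box are a standard arrangement for TetR control, and anhydrotetracycline relieves that repression efficiently at concentrations that barely affect growth. The new promoter may respond differently to growth phase, but its similar strength and the unchanged plasmid make a large shortfall unlikely. Mature tRNA and fluorescent GFP must accumulate after induction, so the signal will lag, as in any ordinary induction experiment.

Leaky expression could produce some readthrough without inducer, because each stable tRNA is used repeatedly. That would narrow the fold induction without lowering the induced signal, and the planned uninduced cultures will reveal it. Toxicity from reading through native amber stops should be no worse than with the working constitutive version.

The induced cultures should very likely show fluorescence per OD well above the no-suppressor background, approaching the constitutive level after several generations. Scheduling the dose-response experiments on that basis is sound.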